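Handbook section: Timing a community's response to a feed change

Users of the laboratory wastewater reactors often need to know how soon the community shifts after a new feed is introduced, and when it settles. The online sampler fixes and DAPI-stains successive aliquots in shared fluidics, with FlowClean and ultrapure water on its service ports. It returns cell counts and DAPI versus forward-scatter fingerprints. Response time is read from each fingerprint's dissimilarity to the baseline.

1. **Prepare 1% FlowClean by adding 10 mL to 990 mL ultrapure water.** This choice matters most. With two rinses, 10% or undiluted cleaner can itself move a fingerprint, and a dissimilarity score cannot distinguish that from a feed response. Traces of protease and detergent are probably responsible. Undiluted product also offers little advantage over water in removing cells.

2. **Wash after each measurement, then rinse twice with ultrapure water.** Include all sample ports, chambers, tubing, the syringe and the cytometer connection, because any of them can retain cells.

3. **Measure carryover beforehand.** Take about ten alternating pairs of working-density sample and ultrapure water through complete staining. Use 100 × blank concentration / preceding sample concentration. Anticipate roughly 1–4%, as this wash will not deliver 0.1%. Check available isolates individually, since species differ.

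4. **Confirm that fingerprints survive the wash.** Compare them with manual preparations and water-only runs, because good blanks do not exclude damage. The basis for 1% is limited, and sticky reactor samples need their own validation. Adopt the lowest strength that nearly minimises carryover while leaving patterns within replicate variation.

5. **Start three to four hours before collecting the baseline.** Early counts can wander. Track stability with pre-fixed cells, since live ones change in buffer. Rising counts with falling forward scatter may mean that stirring is breaking up the reference's aggregates.

6. **Record the baseline, change the feed and keep the wash constant.** Report the onset when dissimilarity persistently exceeds baseline variation, and settling when successive fingerprints again agree within replicate variation.

7. **Inspect the gates behind those times.** A population at a few percent of its previous concentration may be left over from that aliquot, so it should not determine either time.

8. **Keep up routine cytometer cleaning.** The dilute wash does not replace it. Revalidate whenever the stain or cleaner changes.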